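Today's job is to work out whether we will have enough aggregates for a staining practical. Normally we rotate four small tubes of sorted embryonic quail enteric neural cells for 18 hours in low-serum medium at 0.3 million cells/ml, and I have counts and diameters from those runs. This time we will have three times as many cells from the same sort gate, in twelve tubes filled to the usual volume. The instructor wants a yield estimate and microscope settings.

My first estimate is three times the aggregates at the usual size. Would anything upset that? Crowding these cells beyond about half a million per millilitre can make aggregates smaller and disproportionately numerous. But our tripled input goes into triple the tubes, so each still starts at 0.3 million cells/ml. Nothing changes inside a tube, and simple proportion will do.

I will count the cells once they have recovered from sorting, prepare one suspension and keep it mixed while dispensing. Rotation speed and the 18-hour harvest will stay as usual.

For the instructor, I will multiply our mean count per tube by twelve and use the variation between earlier runs to give a range. The low end is the figure to compare with what the class needs.

Our existing objective, inclusion rules and fields per sample can all stay. At harvest, I will tile one tube's contents and measure at least 50 aggregates as a routine quality check, then share out the rest for staining.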